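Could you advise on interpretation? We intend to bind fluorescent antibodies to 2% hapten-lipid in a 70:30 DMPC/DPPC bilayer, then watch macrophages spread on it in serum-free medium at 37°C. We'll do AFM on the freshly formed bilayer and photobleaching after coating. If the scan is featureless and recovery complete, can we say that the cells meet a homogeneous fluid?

Your structural check comes before the last assembly step, in a material just a few degrees from freezing. That close to a transition, the last step can alter the structure you checked.

For you, that step is antibody binding. Any solid patches it created would be missing from the scan, and antibodies could still flow around them to refill a bleached spot. You would overstate the uniformity of the cells' target.

Neutravidin coupling apparently does this to the same lipids, leaving gel domains too small for light microscopy. The mechanism is unknown, and antibodies may or may not behave likewise.

To find out, rescan 3 µm fields at 37°C after an hour with antibody, and compare diffusion against pure DMPC with matching support, hapten content and coating. New domains and slower diffusion would count against homogeneity. Until then, report mobile antibodies in a connected fluid that may contain gel nanodomains.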